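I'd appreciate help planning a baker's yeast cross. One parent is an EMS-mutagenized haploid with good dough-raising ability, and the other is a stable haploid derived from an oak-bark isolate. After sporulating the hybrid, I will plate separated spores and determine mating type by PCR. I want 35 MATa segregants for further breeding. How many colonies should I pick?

Surviving progeny need not carry the two mating types equally. Trichoderma reesei RutC30 crossed with A2 yields about one quarter MAT1-2, but your mutagenized, divergent yeast pair needs its own estimate before you assume 70 will do. Pick every colony from a few plates and type about 100, plus both parents. Calculate the MATa fraction and its 95% binomial interval. If that excludes 50%, use the observed fraction. Otherwise use the lower limit, since modest skews can hide. Divide 35 by that value, add a margin for chance, and pick that many.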